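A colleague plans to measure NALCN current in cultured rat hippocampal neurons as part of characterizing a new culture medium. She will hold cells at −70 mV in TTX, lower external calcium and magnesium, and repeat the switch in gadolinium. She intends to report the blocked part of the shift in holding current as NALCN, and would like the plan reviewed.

A small shift could be misread as little NALCN. In cultured mouse neocortical neurons, this response reverses near −60 mV, possibly because outward current masks NALCN. Hippocampal cells need checking.

She should keep TTX, step between −100 and −50 mV, and subtract the low-minus-normal response in gadolinium from that without. If this heads linearly toward zero at 0 mV, her plan stands. Reversal far below that calls for 0.7 times the −100 mV value. This assumes pure, ohmic NALCN, so it could err either way. Proceed with the steps, requiring a conductance plateau at the most negative ones and knockdown confirmation.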